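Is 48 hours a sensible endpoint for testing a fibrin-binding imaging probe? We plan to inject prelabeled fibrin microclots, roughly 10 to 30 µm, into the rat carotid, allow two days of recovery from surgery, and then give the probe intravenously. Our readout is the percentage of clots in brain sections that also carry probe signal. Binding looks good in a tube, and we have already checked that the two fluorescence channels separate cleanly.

Give the probe and collect the brains within the first few hours, and add non-degradable microspheres in a third color to the clot suspension. Rats can clear clots of this size from both vessels and brain tissue within 24 hours. At 48 hours your denominator could be zero, which says nothing about the probe. The persistence over days seen in mice is an unsafe guide.

To find your window, collect pilot brains right after injection and at 1, 3, 6 and 24 hours. This check matters because fast clearance rests on sparse evidence and may depend on how the clots are made. Confirm that labeled clots are visible in the earliest brains, then count clots and spheres in the same sections:

Fraction remaining = (clots per sphere at that time) / (clots per sphere right after injection).

Fragmentation can push this estimate upward. Use a low, known sphere dose, since spheres also block vessels, and drop animals with few or no spheres as failed deliveries. Then test the probe while plenty of clots remain.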